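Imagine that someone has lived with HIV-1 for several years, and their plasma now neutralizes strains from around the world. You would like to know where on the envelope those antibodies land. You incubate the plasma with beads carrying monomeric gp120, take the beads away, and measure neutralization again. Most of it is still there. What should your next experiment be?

Test the N332 supersite directly, as you should after any adsorption result. Use pseudoviruses missing its glycans singly and in pairs, because these antibodies can switch to a nearby sugar. If titers fall against wild type in more than three strains, preferably of different clades, believe that over your beads.

Why bother, when the famous N332 monoclonals bind monomers? Because plasma often behaves differently, and trusting the beads could cost you about half of your N332 donors. Not every laboratory sees this, so compare the two assays, person by person, in your own cohort.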